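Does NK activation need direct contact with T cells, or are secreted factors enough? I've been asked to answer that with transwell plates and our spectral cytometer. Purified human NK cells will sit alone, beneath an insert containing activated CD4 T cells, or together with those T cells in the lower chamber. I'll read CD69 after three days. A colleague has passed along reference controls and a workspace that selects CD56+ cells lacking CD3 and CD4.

Only one arm allows contact, and contact is how NK cells pick up CD3. I could lose a few percent to roughly 40% that way, and more if they turn CD4-dim. The workspace would thus trim the very arm I'm interested in, probably removing activated cells and making contact look less important. Spectral unmixing can't help when the CD3 really is on the NK cell. I need an identity assigned before the cells meet.

1. I'll assess purity first, since the dye won't distinguish NK cells from contaminants.
2. I'll stain the NK preparation in 5 µM CFSE at room temperature for 10–15 minutes, then quench and wash it thoroughly. I need a CFSE reference control and no FITC antibodies. Poor viability or heavy spillover means titrating down.
3. That single preparation goes into all three arms. I'll also plate undyed T cells alone, and undyed NK cells to look for effects of labelling.
4. At harvest, I'll pull conjugates apart with EDTA and pipetting, then stain viability, CD56, CD3, CD4 and CD69.
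5. In every arm, my NK population will be live singlets on the bright side of the gap between undyed and dyed cells. I'll verify CD56, while CD3-positive and CD4-dim cells stay in.
6. I'll check that division hasn't closed that gap and that T cells alone barely register. Dyed CD3-positive events should scatter like single cells and carry much less CD4 than T cells. Bright events with long pulses are probably still pairs.

The evidence rests on few donors, and transfer has been seen directly only for CD3. The CD69 bias is an inference I can test. For each donor and arm, I'll find the fraction f that the inherited workspace discards and compute its error as f × (percent CD69-positive among retained cells − percent among discarded cells).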